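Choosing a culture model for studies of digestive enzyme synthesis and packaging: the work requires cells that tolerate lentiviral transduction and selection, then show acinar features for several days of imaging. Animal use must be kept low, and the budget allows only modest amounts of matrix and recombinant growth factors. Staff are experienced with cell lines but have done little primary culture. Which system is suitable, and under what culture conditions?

Rat AR42J cells treated with dexamethasone are the best fit. They tolerate transduction and selection, need no animals or recombinant factors, and respond to dexamethasone with more amylase, rough ER and secretory granules.

- Grow them in F-12K with 20% FBS at 37°C and 5% CO2. Slow growth in clumps is normal. Split about 1:3, avoid sparse seeding, and bank early passages.
- Transduce before differentiation, trying an MOI of 2 to 10 with 4 to 8 µg/ml polybrene. EF1α or PGK promoters are less prone to silencing than CMV.
- Begin selection after 48 to 72 hours. Puromycin at 1 to 2 µg/ml is a reasonable starting point, subject to a kill curve. Keep pools, because clones can differ in enzyme content.
- Seed on polymer imaging dishes or glass coated with laminin or 1:50 Matrigel, since attachment to bare glass is poor.
- Add 100 nM dexamethasone for 48 to 72 hours before imaging, and keep it present throughout, with fresh medium every two days.

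Validate each pool against untransduced cells, with and without dexamethasone. Look for increased amylase by western, punctate enzyme staining, and amylase release after 30 minutes with 0.1 to 10 nM cerulein. Measure release in serum-free buffer, because serum contains amylase.

For tagged cargo, keep expression modest and use a monomeric, acid-tolerant protein such as mCherry, since EGFP dims in acidic compartments. Check that it overlaps with endogenous amylase, as mCherry also persists in lysosomes.

The main limitation is that AR42J is a tumor line with some neuroendocrine features and fewer, smaller granules than native cells. If you need mouse cells, 266-6 is easy to engineer, although less suited to granule work. For conclusions about apical secretion or mature granules, confirm the key result in fresh acini from a few mice, ideally with a collaborator. Adult pancreatic organoids would cost more and give you mostly duct-like cells.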